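Freshly crushed basalt can release more material into an extracting solution than basalt weathered for months, probably because grinding exposes reactive surfaces. Subtract it as a blank, and the products of weathering are underestimated or even come out negative.

A nature video causes similar trouble in studies of induced detachment. Watched alone in dim light, this control makes viewers feel detached too, so the induction seems weaker. Each baseline supplies some of the very signal being sought.

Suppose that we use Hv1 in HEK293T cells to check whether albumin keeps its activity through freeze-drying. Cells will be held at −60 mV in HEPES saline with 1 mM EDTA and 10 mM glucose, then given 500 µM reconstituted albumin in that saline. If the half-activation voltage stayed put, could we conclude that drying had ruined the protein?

Our zero point is itself a treated condition, and whatever that treatment accomplishes is deducted from the protein's score. Like grinding or the video, EDTA gives the reference a head start, so we could throw away sound albumin. Here it can consume the whole response, which no corrected subtraction will recover.

A null result would say nothing about drying. Chelator alone shifts activation by about −40 mV in these cells, and even intact albumin adds nothing. Proceed as follows.

1. Prepare 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, without chelator or added divalents.
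2. Compare this bath alone, with undried albumin, with 1 mM EDTA and with both, at matched pH.
3. Test dried against undried albumin without chelator, expecting about −45 mV from the latter.
4. Before equating activity with binding, test zinc removal using the low-affinity H140A channel, and association using FRET.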